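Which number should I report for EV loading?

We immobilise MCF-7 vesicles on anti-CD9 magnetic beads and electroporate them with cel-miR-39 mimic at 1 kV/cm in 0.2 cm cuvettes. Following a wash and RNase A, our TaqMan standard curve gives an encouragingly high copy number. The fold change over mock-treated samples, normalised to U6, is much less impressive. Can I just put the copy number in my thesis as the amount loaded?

Neither number is safe yet. Antibody beads retain mimic through washing and digestion, which inflates your copy number and, by contributing to both samples, flattens your fold change. Harsher cleanup gains little and extra washes sacrifice vesicles. Repeat the run with the beads coated in carrier RNA before they ever see mimic.

Start with washed EV-beads in roughly half the intended volume of electroporation buffer. Incubate them with poly(A) at 25 µg/mL for 5 minutes at room temperature. Without removing it, add the rest of the buffer and then 10 ng/µL mimic (final). Check which TaqMan kit you own, because stem-loop chemistry tolerates the carrier but tailing chemistry needs validating.

Next, revisit your field, since 3 kV/cm can outperform the customary 1. Run mock, 200 V and 600 V samples using short pulses, once a buffer blank has shown no arcing. Immediately afterwards, put them in 5 mM EDTA for 45 minutes on ice. Give a single magnetic wash in RNase A (200 µg/mL in Tris-EDTA), replace the solution, and rotate for 20 minutes at room temperature. Freezing them in it for three days at −20 °C removes more background but can halve U6, so compare frozen and fresh portions before committing.

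Report E_cargo^ΔCt_cargo ÷ E_U6^ΔCt_U6, taking ΔCt as mock minus pulsed and E as fold amplification per cycle. Both samples must share the same blocking and storage.

Your examiners will want to see that carrier reduces the mock signal and that stronger fields increase enrichment, particularly as this recipe's support is limited to one cell line, bead and cargo. Show vesicle-free beads against a spike-in too, noting that they bind more RNA than occupied beads. Use detergent with nuclease to distinguish enclosed cargo from resistant aggregates. Avoid claiming that carrier boosts uptake, or that the vesicles can be eluted and deliver functional cargo.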